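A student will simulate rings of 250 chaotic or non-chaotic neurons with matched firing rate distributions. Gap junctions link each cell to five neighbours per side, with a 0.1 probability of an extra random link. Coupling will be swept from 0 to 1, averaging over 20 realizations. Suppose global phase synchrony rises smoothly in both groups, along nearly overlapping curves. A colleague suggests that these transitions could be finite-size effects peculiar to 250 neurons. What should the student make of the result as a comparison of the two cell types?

The size of any finite-network effect can be set against the size of the transition. For 250 independent phases, the usual order parameter has a floor of roughly 1/√250, or 0.06. A rise towards one is more than ten times that, so chance alignment cannot produce it. Finite size also rounds the onset and makes it vary between networks, but both groups share that rounding, and 20 realizations reduce the uncertainty in the mean about 4.5-fold.

The wiring sets a second scale. There are 1,250 local links and, if the probability applies per cell, about 25 shortcuts, or about 125 if it applies per link. The ring is only about 25 local hops from one side to the other, while shortcut ends occur every five cells or fewer on average. The network is thus already many times larger than the shortcut spacing and behaves as a small world. A larger one could have a somewhat shifted or sharper onset, but nothing makes 250 special.

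To overturn the comparison, size would have to affect the cell types differently enough to conceal a substantial separation. With the same size, wiring rules and rate distributions, there is no particular reason to expect this. Rounding could hide a subtle difference close to onset, but would hardly make very different curves coincide throughout their rise.

The student should take the overlap at face value: with firing rate distributions matched, single-cell chaos makes little difference to how global phase synchrony develops in these networks. Rate heterogeneity and connectivity are the likely controlling factors. The colleague's point would matter for a claim about critical exponents or whether the transition remains continuous in an infinite network, which would need runs at several sizes, such as 500, 1,000 and 2,000 cells. The present comparison stands without them.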